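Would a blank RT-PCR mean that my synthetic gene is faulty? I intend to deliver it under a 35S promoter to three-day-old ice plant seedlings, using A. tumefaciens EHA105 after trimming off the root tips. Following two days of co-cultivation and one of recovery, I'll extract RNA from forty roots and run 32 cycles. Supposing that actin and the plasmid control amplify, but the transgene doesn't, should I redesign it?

Best answer: Your controls cover the RNA and the primers, but nothing establishes that the sampled tissue expresses delivered DNA at all. It has simply been chosen for lying next to the cut. The place that helps an infection along need not be the place where the gene ends up working. Perhaps wound compounds activate the bacteria and tissue susceptibility does the rest, though nobody has tested that account here.

In these seedlings, trimming improves the transformation rate, but EHA105 produces no visible GUS staining in roots. PCR might catch a trace that staining misses, but a blank is just what a sound construct could give. You might pay to rebuild a gene that had nothing wrong with it.

The organ to test is the cotyledon, which stains in about nine out of ten positive seedlings. Trim and infect as planned, then collect only cotyledons after recovery, blotting and freezing them immediately. Whole seedlings would probably dilute the signal. Keep your two controls, add a no-RT reaction, and stain a parallel batch carrying intron-containing GUS under the same promoter. If cotyledon cDNA also gives only actin, check that those stained cotyledons are blue before you start questioning the construct.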